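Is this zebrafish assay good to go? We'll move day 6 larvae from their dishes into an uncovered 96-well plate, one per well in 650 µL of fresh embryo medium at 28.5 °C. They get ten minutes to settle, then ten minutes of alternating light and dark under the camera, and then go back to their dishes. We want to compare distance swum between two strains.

Best answer: Small, warm, uncovered wells do invite a question about evaporation. Given enough time, any such volume becomes more concentrated, and replacing the lost water then dilutes it sharply. In zebrafish recordings lasting days, those salt swings may be why refilled plates reportedly give weaker behavior. That is why long runs are better sealed with optical film, which the larvae tolerate, with bubbled wells excluded.

But the swing needs hours of water loss followed by a refill. Your fish spend twenty minutes in fresh medium, which will lose a negligible share of its volume, and nobody refills it. Run the plate uncovered as planned, with both strains on it and the same volume in every well.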